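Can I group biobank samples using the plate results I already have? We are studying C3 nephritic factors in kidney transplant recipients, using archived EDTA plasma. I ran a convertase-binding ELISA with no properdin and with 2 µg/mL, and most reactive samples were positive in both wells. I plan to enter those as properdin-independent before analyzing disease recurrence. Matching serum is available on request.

Enter them as undetermined and request the serum. Antibodies that stabilize convertase only when properdin is blocked often keep roughly half their binding at your dose, so they also score positive twice. Run hemolytic convertase time courses with and without a properdin inhibitor, scoring each after its normal control reaches background. Stabilization in both conditions indicates independence, only with properdin indicates dependence, and only without it indicates inhibition. Support this by titrating properdin in your ELISA from zero past 4 µg/mL. No binding threshold is validated, so compare with functionally typed samples.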